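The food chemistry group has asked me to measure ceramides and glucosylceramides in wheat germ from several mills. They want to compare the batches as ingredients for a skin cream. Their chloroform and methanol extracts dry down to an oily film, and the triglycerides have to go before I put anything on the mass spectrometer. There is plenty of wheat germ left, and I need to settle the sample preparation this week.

I should start with one partition between 2 mL of hexane and 1 mL of methanol containing 2% water, measured carefully. The familiar 95% methanol would retain glucosylceramides nicely while sending much of the free ceramide away with the oil. Taking dry methanol as the baseline, I would expect ceramide signal to drop by around a quarter at 2% water and by over half at 5%, whatever the chain length. Most triglyceride already leaves at 2%.

I will spike fresh 3 mg portions with standards for both classes, then extract and dry them. After adding the solvents, I will vortex three times for 30 seconds, centrifuge for five minutes, and evaporate the lower phase under nitrogen at 30°C for reconstitution.

Plant ceramides often carry extra hydroxyl groups, so guidance from animal tissue may not transfer. I will try triplicates of a pool at 0%, 2% and 5% water, quantify both phases, and check that my standards distribute like the native compounds. The lowest water level that removes enough oil will become our recipe.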